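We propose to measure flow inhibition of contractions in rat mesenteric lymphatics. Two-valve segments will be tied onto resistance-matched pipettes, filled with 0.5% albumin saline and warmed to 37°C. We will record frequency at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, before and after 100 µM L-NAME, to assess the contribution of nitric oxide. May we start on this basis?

Review. Many would fear that the gradients will also change distension, but matched pipettes and symmetrical steps hold the midpoint pressure roughly constant.

I looked harder at the reliance on customary stimulus levels, which miss any responder that needs more. An inhibitor dose set on sensitive proteasomes, for example, leaves a less sensitive subtype partly active and undercounted. For that error to arise, the preparation must be the demanding kind. Among these lymphatics, that means segments with three or four valves, which seldom respond to such gradients, probably through inadequate shear, unless given 1 mM luminal L-arginine.

Yours have two valves, and most such segments respond in ordinary saline. Go ahead without a supplement, which would only compete with your blocker. Apply each step for two minutes, allow 20–30 minutes in L-NAME, and repeat the steps.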